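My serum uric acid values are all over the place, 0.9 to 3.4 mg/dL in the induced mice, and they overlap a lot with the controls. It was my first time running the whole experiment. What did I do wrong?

Possibly very little, as these models are noisy even in practiced hands. Assuming you used oxonate, my best bet is a variable gap between dosing and bleeding. I'd check these in order:

- Urate peaks about 1 to 2 hours after oxonate and then falls quickly. Stagger dosing so every mouse is bled at the same interval, alternating between groups.
- Mouse blood makes urate after death and while standing, which can inflate controls. Bleed under anesthesia before euthanasia, use chilled heparin tubes and spin promptly for plasma.
- Oxonate settles, so doses can be uneven. Suspend it in 0.5% carboxymethylcellulose, keep it stirring and draw each dose just before use.
- Hemolysis and pipetting errors distort readings. Note any pink samples and run duplicates with sample blanks.

Before using more mice, rerun a few high and low samples. If the values change, suspect the assay. If they hold, plot them against bleeding order and time before spinning. Falling values in later mice suggest timing, while high values in tubes that waited suggest handling.

Then pilot four mice per group, matched for sex and age, giving vehicle or 300 mg/kg oxonate intraperitoneally and bleeding at one hour. If they still overlap, add oral hypoxanthine at 300 mg/kg.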